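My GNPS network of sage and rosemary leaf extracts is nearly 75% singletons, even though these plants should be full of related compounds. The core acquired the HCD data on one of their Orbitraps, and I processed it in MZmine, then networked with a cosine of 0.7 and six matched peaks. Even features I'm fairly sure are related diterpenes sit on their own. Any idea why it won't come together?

Most likely your spectra have too few peaks to reach six matches. Open three or four of those diterpenes and compare each raw MS2 spectrum with its entry in the exported MGF, which should separate these causes:

1. If the raw spectrum is rich but the export is sparse, MZmine is discarding fragments. An MS2 noise threshold borrowed from MS1 will do that. Lower it to just above the noise, or try zero for centroided Orbitrap data, and export again.
2. If both are sparse, the limit is fragmentation. In negative mode, carnosic acid and carnosol can give little beyond carbon dioxide loss at modest energies. Ask the core to rerun a pool in both polarities at stepped normalized energies around 30/50/70. If you see only small fragments, try lower energies and a higher first mass instead.
3. If both are rich, check that MZmine paired the right scans with each feature, and start with 0.02 Da for both GNPS tolerances.

Then try four matched peaks and a cosine of 0.6, inspecting the new edges because false links will increase. Remove blank features and isotopes, which inflate the singleton count. Plenty of singletons will remain even in a good network, and MS2LDA or SIRIUS with CANOPUS can group relatives that cosine scoring misses.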